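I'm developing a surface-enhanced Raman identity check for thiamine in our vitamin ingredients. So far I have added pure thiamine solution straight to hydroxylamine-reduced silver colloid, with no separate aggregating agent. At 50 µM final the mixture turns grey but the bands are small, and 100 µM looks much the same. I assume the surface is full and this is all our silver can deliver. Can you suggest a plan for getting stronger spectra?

Try less thiamine before replacing the silver. This cation drives the aggregation, so your plateau may lie beyond a much higher peak. Berberine peaks around 1 µM and is severalfold weaker at 10-100 µM, though thiamine needs its own check. Make fresh mixtures at 0.1, 1, 10 and 100 µM, integrate the same band immediately after each mixing, then narrow in on the best. The lowest dose may give nothing. Look for the strongest extinction band near 700 nm as well. Greying occurs even with overdoses, and a coverage calculation cannot locate the optimum.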